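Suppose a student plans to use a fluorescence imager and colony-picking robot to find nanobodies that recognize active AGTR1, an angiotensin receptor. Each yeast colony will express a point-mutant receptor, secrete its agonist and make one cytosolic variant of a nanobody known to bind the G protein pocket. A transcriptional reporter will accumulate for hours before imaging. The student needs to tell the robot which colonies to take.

**1. Why is "take the faintest colonies" a poor default?**

It assumes that pocket binding reduces output. In agonist-secreting yeast, known cytosolic active-state nanobodies increase this mutant's stimulated signal around two- to tenfold or more, without lifting the baseline. The robot would leave such clones behind. Nor is brightening universal, because the active-state nanobody AD101 abolishes adenosine A2A signaling.

**2. Would a brighter parent prove that more receptor reaches the surface?**

No. Chaperoning is one candidate explanation, and increased affinity for scarce agonist is another. Brightness establishes only which way that nanobody moves the reporter.

**3. How should the student set the picking rule?**

The student should grow the parent and an irrelevant nanobody control separately, in the intended strain and colony format. They should compare fluorescence, normalized for cell amount, with agonist absent, intermediate and maximal. A brighter parent calls for picking bright colonies, and a fainter parent calls for faint ones. If the two match, the student should confirm nanobody expression and agonist responsiveness, then pick both extremes onto separate plates.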